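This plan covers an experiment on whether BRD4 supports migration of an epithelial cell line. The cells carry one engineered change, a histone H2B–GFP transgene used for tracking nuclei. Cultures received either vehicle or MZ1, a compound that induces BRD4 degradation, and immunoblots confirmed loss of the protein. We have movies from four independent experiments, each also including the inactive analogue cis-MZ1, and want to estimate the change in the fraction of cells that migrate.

The primary analysis will compare degrader with vehicle directly. That comparison can understate an effect when the target has been fused to a fluorescent protein and a degron, because the fusion may already be too weak to support the behavior in control cells. Here GFP is on a histone, and MZ1 acts on native BRD4. The vehicle cells contain unmodified target, so there is no tagging cost to estimate and no construct to rebuild.

We will fix a displacement threshold for migration before unblinding and score every viable cell tracked through the recording. For each experiment, we will calculate 1 − I/V, where I is the migrating fraction with MZ1 and V is the fraction with vehicle. We will report the mean and its confidence interval, using the four experiments as the replicates.

The inactive analogue will be analyzed the same way to assess effects unrelated to degradation. Because MZ1 can also deplete BRD2 and BRD3, we will blot for both before attributing a change specifically to BRD4. A narrow interval around zero will count as evidence against a substantial requirement under these conditions.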